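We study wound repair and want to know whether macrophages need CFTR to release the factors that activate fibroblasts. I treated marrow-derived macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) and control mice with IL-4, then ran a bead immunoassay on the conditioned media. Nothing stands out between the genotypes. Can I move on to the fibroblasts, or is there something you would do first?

I would first remake the media using another mouse line. Your strain's gut-rescue gene also produces human CFTR in macrophages, so unchanged secretion cannot show that the channel is unnecessary. Compensation is plausible, though untested.

Take marrow from knockouts carrying no rescue transgene and from their wild-type siblings. After differentiation, establish that the knockout cells lack CFTR by assaying RNA for each species' version and probing protein with a cross-reactive antibody. Mouse-only tests would overlook the human product. Then repeat the IL-4 treatment and immunoassay, and let those data decide your next step.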